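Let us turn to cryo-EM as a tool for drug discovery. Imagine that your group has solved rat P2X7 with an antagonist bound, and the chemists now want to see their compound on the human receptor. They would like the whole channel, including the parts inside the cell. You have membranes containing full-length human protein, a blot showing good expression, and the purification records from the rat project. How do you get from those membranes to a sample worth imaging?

Most people would reuse the rodent extraction, 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate, and that leaves the human receptor short of sterol. You would still reconstruct the extracellular and transmembrane domains, so the project would seem healthy for a long time. But the cytoplasmic cap, C-cys anchor and ballast would be faint or absent.

So keep the detergent, DDM, at 40 mM, and raise the sterol, CHS, to about 17 mM. For 50 mL, weigh out 1.02 g of DDM and 517 mg of CHS Tris salt, and sonicate the stock until it dissolves. Notice that this is roughly two to one by weight. Your ten-to-one premix won't get you there. Make the change when you solubilize the membranes, since the column buffers need no extra sterol.

Then run 3D classification on your first images. If many particles have nothing beneath the membrane, yet your gel shows intact protein, reconsider CHS before you blame flexibility. And remember that 17 mM rests on qualitative observations. Nobody has established the minimum or the optimum.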